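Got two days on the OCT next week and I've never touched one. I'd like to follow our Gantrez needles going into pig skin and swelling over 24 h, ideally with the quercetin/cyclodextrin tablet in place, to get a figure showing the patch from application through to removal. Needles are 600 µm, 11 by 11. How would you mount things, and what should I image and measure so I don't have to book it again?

Plan on imaging beside the tablet, because OCT is unlikely to see through it. Use a half tablet that leaves two or three needle rows exposed. These may swell differently, so also run fully covered patches, lifting their tablets for imaging at 1, 6 and 24 hours.

Pin full-thickness skin over PBS-soaked gauze on a support fixed in a dish, ideally at 32 °C. Blot it, press the array in for 30 seconds and secure the edges, keeping tape out of the beam. Cover between scans and tilt about 5 degrees to reduce glare.

Use the first morning for training and practice, starting three replicates by noon. Scan bare skin and a dry array, then image at insertion, 15 and 30 minutes, and 1, 2, 4, 6 and 24 hours. Finish with the skin and array after removal, matching any material in the pores to shortened needles. Take small volumes so you don't miss the tips, and leave headroom for the rising baseplate.

Measure insertion depth, needle width, baseplate thickness and the gap above the skin at the same five to ten needles. Divide optical depths by refractive index, roughly 1.4 for skin, 1.5 for dry polymer and 1.35 for swollen gel.

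Swollen needles lose contrast, so take matching stereomicroscope photographs as backup. Rehearse the mount with the tablet for 24 hours this week and count missing tips, since Gantrez/PEG needles can shed them under tablets rich in hydroxypropyl-β-cyclodextrin. If yours do, add a control with glucose replacing cyclodextrin to check the cause, and bring citric acid crosslinked PVA/PVP arrays too. Export raw files with their scale before leaving.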